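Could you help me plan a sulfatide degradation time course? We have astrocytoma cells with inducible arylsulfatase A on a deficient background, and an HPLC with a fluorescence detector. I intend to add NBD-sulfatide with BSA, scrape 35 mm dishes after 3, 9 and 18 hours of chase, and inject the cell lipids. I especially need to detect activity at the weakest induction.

Build the time course around the medium, because that is where most fluorescent products end up. Cell extracts alone will understate the rate on any detector.

1. Replace BSA with FuGENE HD, which should roughly triple or quadruple loading. Sulfatide's negative charge probably lets it complex with the reagent as DNA does. Support for that figure is narrow, so pilot both carriers, measuring viability and cell-associated probe per milligram of protein.
2. Per subconfluent dish, combine 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol with 1.5 µL reagent. Apply it in phenol-red-free medium for 6 hours at 37 °C.
3. Wash, and look for fluorescent perinuclear vesicles, since extracts also count surface-bound lipid.
4. At each chase time, collect both medium and cells.
5. Bind the medium's lipids to conditioned C18, wash with 4 mM HCl, elute with chloroform/methanol (1:1), dry, and redissolve for injection.
6. Verify that your HPLC separates NBD-labeled sulfatide, galactosylceramide and fatty acid, then plot released products against time, including the deficient parent as background.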